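At first glance, I'd have read low colony counts from a yeast mutant as poor growth. But without a certain wall-cutting enzyme, cells in rich broth stay joined, and a whole bunch founds a single colony. They come apart on a poor agar, though nobody knows why.

My other reading was on purified gene-delivery vectors, which can look several times too large by light scattering. The particles cling together, probably by their envelope sugars, once purification removes the serum proteins that keep them apart. In each case the measurement can't see inside a group and calls it one.

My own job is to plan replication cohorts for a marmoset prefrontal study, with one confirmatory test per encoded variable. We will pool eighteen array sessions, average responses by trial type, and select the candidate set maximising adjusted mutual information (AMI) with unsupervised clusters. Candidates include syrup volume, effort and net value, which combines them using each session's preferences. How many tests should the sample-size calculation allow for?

My response clusters could be the bunches and clumps, each hiding more than one variable. Net value is correlated with volume, and its pattern will move between sessions, so their clouds may run together. That is probably part of why the AMI maximum undercounts in macaques. I can't assume the same shortfall in marmosets, but if there is one, I'll plan too few tests and never try to replicate a real signal.

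Unlike cells or particles, my clusters can't be dispersed at the bench. I'll establish the number independently, adding regression variables while each explains at least another 5% of responses, and use AMI to choose the members of a set that large. Simulating known variables with our correlations, noise and session variability should tell me how conservative the peak is. The sample-size calculation will use the regression count.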